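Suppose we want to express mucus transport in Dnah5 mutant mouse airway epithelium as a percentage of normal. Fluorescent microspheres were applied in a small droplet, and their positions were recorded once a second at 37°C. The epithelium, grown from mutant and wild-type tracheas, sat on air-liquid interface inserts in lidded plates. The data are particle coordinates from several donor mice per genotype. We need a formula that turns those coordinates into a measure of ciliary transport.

Start from what displaces a particle. In a breathing mouse, expiration moves mucus too, and can conceal most of a ciliary defect. Since that contribution depends on whether cilia work, it cannot be subtracted, and one measures immediately after euthanasia at 37°C instead. Reports of this masking are inconsistent, so animal work should test it with and without breathing.

These inserts sit in still air under lids, so the usual derivation holds.

After correcting stage drift against the membrane, displacement over time t is Δx = vt + ε, where v is cilia-driven velocity and ε is random motion and tracking error. Because ε has no preferred direction, fitting each coordinate against time over short, straight stretches estimates v. Its magnitude is the transport speed.

Average the speeds within each insert, including stationary particles, and then within each donor. Retained transport is 100 × mean mutant speed/mean wild-type speed, with uncertainty calculated across donors. Provided that ciliation, mucus hydration and droplet volume are comparable, this direct ratio answers the question.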